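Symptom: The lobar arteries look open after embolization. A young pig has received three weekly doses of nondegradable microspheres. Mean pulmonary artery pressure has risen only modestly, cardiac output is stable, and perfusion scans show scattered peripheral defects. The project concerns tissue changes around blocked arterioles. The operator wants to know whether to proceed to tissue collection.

Proceed as scheduled. Open lobar arteries and modest pressures are a problem when the goal is severe, lasting proximal obstruction, which calls for long silk strands because beads pass through large vessels. This project concerns arterioles, which is where the beads are meant to lodge, and the peripheral defects are consistent with successful delivery. Keep the microsphere protocol. Record final pressures and cardiac output, sample both poorly and normally perfused lung, and confirm on histology that the beads sit in vessels of the intended size.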